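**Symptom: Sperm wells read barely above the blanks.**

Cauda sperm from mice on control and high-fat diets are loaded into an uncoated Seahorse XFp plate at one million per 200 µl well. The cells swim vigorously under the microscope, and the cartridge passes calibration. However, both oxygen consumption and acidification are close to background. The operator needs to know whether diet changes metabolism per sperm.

One million is a load for attached sperm, but these cells are swimming throughout the well. The probe encloses only 2 µl, so it detects about 10,000 of them.

**Remedy:** Raise the load to about 8 × 10⁶ sperm per 200 µl, which places 80,000 under the probe. Coating is unnecessary. Although oxygen dips during a reading at this density, it returns during mixing and waiting.

After 12 minutes of equilibration, repeat a two-minute mix, one-minute wait and three-minute measurement. Average cycles three to six, since the first two tend to be unstable. When the run ends, mix each well, count a 10 µl sample and calculate:

Rate per sperm = measured rate / (sperm per µl × 2 µl).

Dividing by all the sperm loaded understates the rate about 100-fold.

**Verify the fix:** Experience with this load is limited to one strain, so confirm steady baselines and full oxygen recovery in both diet groups. Lengthen mixing or reduce the load if recovery falls short. Look for settling, which would make sluggish sperm seem more metabolically active.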